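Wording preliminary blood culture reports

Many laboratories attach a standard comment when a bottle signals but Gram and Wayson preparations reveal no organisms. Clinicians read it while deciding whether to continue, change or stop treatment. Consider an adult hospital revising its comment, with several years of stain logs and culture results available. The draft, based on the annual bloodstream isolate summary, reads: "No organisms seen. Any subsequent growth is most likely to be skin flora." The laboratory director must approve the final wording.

The comment must describe the bottles that will receive it. The annual summary does not, because coagulase-negative staphylococci are almost always spotted and so drop out of this category. Yeasts slip past both preparations much more readily and may represent around half of the eventual isolates, with Candida albicans predominating. The draft could therefore falsely reassure a clinician whose patient has candidemia.

Before approval, classify each patient isolate from the unamended logs as detected on the initial Gram (G), detected only after Wayson (W), or undetected (M). Tabulate by organism group, listing C. albicans separately. For each row, W/(W+M) measures the second stain's contribution, and M/(G+W+M) measures the risk of escaping both. Name in the comment whichever group holds the largest share of M, pooling further years if the lead is uncertain. This local check matters because the evidence across hospitals is thin.

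If yeasts lead, suitable wording is: "No organisms seen on two stains. Most such bottles yield no growth, but yeasts are the likeliest finding when growth occurs. Candidemia is not excluded. Subculture is in progress."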